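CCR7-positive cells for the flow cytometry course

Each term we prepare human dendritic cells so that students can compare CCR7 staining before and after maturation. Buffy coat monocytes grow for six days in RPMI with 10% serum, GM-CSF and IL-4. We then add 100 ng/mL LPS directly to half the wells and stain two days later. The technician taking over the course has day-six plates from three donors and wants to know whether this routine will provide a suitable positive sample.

Yes, follow the routine as written. The old medium is a concern when TNF-α is the only maturation stimulus, because IL-4 then holds down CCR7 and must be washed away first. These plates receive LPS, and IL-4 has little or no effect on the CCR7 that LPS induces. Extra washes would cost time and cells with no expected gain in staining.

1. Inspect the plates on day six. Look for healthy floating and loosely attached cells, since a dying or contaminated culture will not make a useful teaching sample.
2. Assign stimulated and unstimulated wells within each donor. People differ in their responses, so each positive sample needs its own baseline.
3. Mix the LPS stock well and add it to the existing medium at a final concentration of 100 ng/mL. LPS aggregates, and mixing helps keep the dose even. Give the control wells the same volume of diluent, using clean tips to avoid activating them.
4. Incubate for 48 hours at 37 °C in 5% CO₂. This gives the receptor time to accumulate on the surface.
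5. Collect the medium and gently rinse each well into the same tube. Many mature cells float and would be lost by aspiration.
6. Block Fc receptors, then stain for CCR7, CD83 and CD25 with a viability dye. Blocking and dead-cell exclusion reduce false positives, while the additional markers help confirm maturation.
7. Stain a separate aliquot for CD1a and DC-SIGN to confirm that the monocytes became dendritic cells.
8. Set the CCR7 gate with a fluorescence-minus-one control, because the positive population may not separate cleanly. Use the preparation in class if live, single cells show a clear increase over their unstimulated partners.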